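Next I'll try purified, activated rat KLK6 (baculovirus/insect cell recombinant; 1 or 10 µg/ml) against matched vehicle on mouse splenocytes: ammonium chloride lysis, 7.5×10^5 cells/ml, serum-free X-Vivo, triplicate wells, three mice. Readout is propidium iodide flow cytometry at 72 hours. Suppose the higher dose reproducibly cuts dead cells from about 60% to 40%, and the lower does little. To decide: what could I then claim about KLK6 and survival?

Let's see what cancels. Both arms share the spleen, ammonium chloride exposure, serum-free stress and buffer. What vehicle doesn't match is anything accompanying the protein, such as insect material, baculovirus or residual activating enzyme. At 10 µg/ml, a 1% impurity would be 100 ng/ml, so it would need to be a potent survival stimulus. Microbial stimulants can be, but purification should remove most virus, and insect expression avoids the main source of endotoxin. Nothing here points to contamination, so we treat it as the less likely explanation.

We also need the denominators to be comparable. Going from 60% to 40% dead by division alone would require the live population to more than double. Doing it by destroying corpses would require over half of them to vanish selectively. Neither is the likeliest behaviour in these unstimulated cultures, and counting beads would check the absolute numbers.

We can claim that this purified KLK6 preparation at 10 µg/ml improves 72-hour splenocyte viability in serum-free culture, from about 40% to 60%, with little effect at 1 µg/ml. KLK6 promoting survival is the reasonable reading. Claiming that proteolysis is required would take an inactive KLK6 control, and propidium iodide alone doesn't identify the death pathway or the protected cell type.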